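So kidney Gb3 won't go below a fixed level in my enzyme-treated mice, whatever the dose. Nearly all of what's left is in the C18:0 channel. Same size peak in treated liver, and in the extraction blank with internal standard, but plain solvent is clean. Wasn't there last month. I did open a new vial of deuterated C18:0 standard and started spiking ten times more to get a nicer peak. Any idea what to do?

Your new internal standard is almost certainly contributing the signal, most likely as unlabelled C18:0 Gb3 made visible by the tenfold spike. Every tube gets the same amount, which explains the identical peak in kidney, liver and blank.

1. Inject the standard alone in clean solvent at the old and new concentrations, alongside the old vial if any remains. Also extract a blank without standard. A C18:0 peak that scales with the spike and disappears from that blank confirms the source.

2. Compare vials at equal concentration. If the new one gives a higher unlabelled-to-labelled ratio, it has poorer isotopic purity or has been contaminated, so make a fresh working solution and request another lot if that doesn't help. If they match, the larger spike alone explains it.

3. Go back to the original spike. Aim for a contribution below 20% of the analyte response at your lower quantification limit. The standard peak only needs to be large enough to integrate reproducibly.

4. If too much signal remains, check that Q1 is at unit resolution, since a wide window can admit a standard only a few mass units away. Otherwise, switch to a more heavily labelled standard or C17:0 Gb3, checking its blank first.

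5. If the blank without standard also has the peak, replace the extraction solvents and tubes, as contamination is then the likelier cause.

For the affected samples, re-extract retained homogenate with the lower spike and matching calibrators. Diluting the existing extracts won't help, because the impurity and standard fall together. If nothing remains, subtract the mean area ratio of several blanks containing standard, provided the calibration intercept hasn't already accounted for it, and flag values near that background. You can also sum the other isoforms without C18:0 in every group to see the dose response today.

Some real kidney Gb3 may remain after the fix, so judge clearance against sex-matched wild types.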